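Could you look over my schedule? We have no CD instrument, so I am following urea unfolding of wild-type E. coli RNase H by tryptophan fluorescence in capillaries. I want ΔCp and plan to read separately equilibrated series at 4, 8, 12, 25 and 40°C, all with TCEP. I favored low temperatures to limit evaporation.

Move your series to 15, 25, 35, 42 and 50°C, in duplicate, sealing the capillaries and checking solubility and native baselines. Three of your planned temperatures lie below 15°C, where this protein's apparent two-state ΔG levels off even with TCEP. Do not count on a different detector to remove that. Fitting those points would weaken the curvature and give too low a ΔCp. Fit the Gibbs-Helmholtz equation from 15°C upward, then repeat without 15°C to check that the estimate holds. Use any colder capillaries only for comparison with the extrapolated curve.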